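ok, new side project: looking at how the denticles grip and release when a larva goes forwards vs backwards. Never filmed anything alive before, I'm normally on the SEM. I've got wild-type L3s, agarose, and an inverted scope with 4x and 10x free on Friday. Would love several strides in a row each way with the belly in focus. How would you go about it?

I'd put each larva in a narrow agarose channel and film from below at 4x. The channel keeps it straight and in focus, and makes it likelier to back up because it can't turn.

Before Friday, cast 2 to 3% agarose over capillaries or wires about 0.8 to 1.2 mm across, making grooves 2 to 3 cm long. Rinse a larva, brush it into a groove that just fits, and lay the slab groove side down on a large coverslip. Coat the glass first with roughly 0.2 mm of agarose so the denticles have something to grip. Leave the ends open for air and keep it barely damp, since a flooded larva slips. Check that the broad denticle belts face down.

Use modest brightfield light, 50 to 100 frames per second and exposures of 2 ms or less. Let it settle for a minute, then record forward crawling at roughly a stride per second. For reverse, take it out, tie a single filament of dental floss around the thorax, ahead of the first broad belt, and put it back. A single poke usually buys only one or two strides, while the constant squeeze gives runs of about three to ten. Practise under a dissecting scope, aiming to indent without cutting, and study only the abdominal belts, since the tie distorts the thorax. If that fails, try a dead end, or slide fishing line down the channel and keep it gently against the head as the larva retreats.

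An L3 may overfill your camera even at 4x, so follow it with the stage. Then switch to 10x and let the belts pass through a fixed field to see them lift and plant. Bare glass gives a sharper picture if you need one, but the grip will be different. For unconfined strides, use a thin, open agarose pad and accept more wandering.

Bring about twenty larvae, swap them every five to ten minutes, and film a stage micrometer. Pick ones still feeding in the food, as those on the vial wall may be slowing down to pupariate.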